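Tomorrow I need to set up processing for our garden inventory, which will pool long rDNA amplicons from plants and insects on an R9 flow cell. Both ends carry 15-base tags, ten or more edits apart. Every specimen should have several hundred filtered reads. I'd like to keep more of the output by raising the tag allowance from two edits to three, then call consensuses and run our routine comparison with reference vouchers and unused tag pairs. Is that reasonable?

When does relaxing the match cause trouble? With tags like mine, it happens at four edits, where samples mix and plant consensus error goes up about tenfold. But I'm only going to three, and my specimens will be well covered. That step should bring roughly 70% more reads with no detectable cost in accuracy, and our routine comparison already covers misassignment and sequence error. I have no reason to redesign anything or buy another flow cell. I'll require both tags, set three edits and build the consensuses as planned.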